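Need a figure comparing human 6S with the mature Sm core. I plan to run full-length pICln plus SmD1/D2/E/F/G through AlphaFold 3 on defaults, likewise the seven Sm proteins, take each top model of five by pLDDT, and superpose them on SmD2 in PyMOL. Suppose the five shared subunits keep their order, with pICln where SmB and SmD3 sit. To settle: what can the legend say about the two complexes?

Both rings are predictions, so a misfolded or misplaced Sm subunit would carry straight into the figure. The seven paralogues share a fold and similar interfaces, which makes a swap conceivable. However, it would show up as a changed order, and both models retain D1–D2–F–E–G, as in the experimentally known complexes. The Sm fold is small, conserved and well represented among solved structures, and pICln occupies its established position. Prediction error is no reason to doubt a comparison at this level.

The legend can read: "AlphaFold 3 models of the human 6S complex and the Sm core protein ring, superposed on SmD2. Both contain SmD1, SmD2, SmF, SmE and SmG in the same order. In 6S, pICln bridges SmD1 and SmG to close a six-membered ring. In the seven-membered Sm core, SmB and SmD3 fill this position, with SmB beside SmD1 and SmD3 beside SmG. The arrangement is consistent with pICln acting as a placeholder that must leave before the core is completed around snRNA, which was not modelled."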